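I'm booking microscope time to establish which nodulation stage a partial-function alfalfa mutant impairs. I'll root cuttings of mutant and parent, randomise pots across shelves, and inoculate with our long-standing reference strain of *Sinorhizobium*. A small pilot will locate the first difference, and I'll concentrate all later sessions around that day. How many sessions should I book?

Shelf effects would be most people's concern, but randomising covers them. I'd look instead at how the entire schedule hangs on one inherited stock. A reference material can be deficient in ways nobody has checked, and the deficiency then reads as your result. The liver line HepG2, for example, barely expresses the enzyme NSD1, so an uneventful knockdown could be misread as redundancy.

If your strain is a poor match for this alfalfa, the pilot might point too early, and you would spend every session missing a later defect. That's a suspicion borrowed from *Medicago truncatula*, where strain 1021 can magnify one weak mutant's initial lag by an unknown mechanism.

The apparent stage of a partial defect can depend on the partner, and normal parental timing won't warn you. Rank a few strains by parental shoot dry weight under low nitrogen, then pilot both genotypes with yours and the best alternative at equal density. Book four sessions initially: around day 3 for infection threads, and days 4, 10 and 18 for primordia and white and pink nodules, adjusted to the parent's pace. Concentrate further bookings where defects appear with both strains.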